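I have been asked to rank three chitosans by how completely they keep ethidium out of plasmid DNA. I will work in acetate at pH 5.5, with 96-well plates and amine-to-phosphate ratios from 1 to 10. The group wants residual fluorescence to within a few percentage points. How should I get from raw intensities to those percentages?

The materials I am comparing will sit in solution with the molecule that reports on them. Whenever a treatment can touch the reporting step, its effect there is folded into the answer. I remember that blue light used to switch on cell signalling can also dim one colour of a luminescent sensor, possibly by exciting its substrate, and so fake a response.

For me, the equivalent would be chitosan dimming ethidium. The strongest quencher might then win the ranking without being the best shield. I don't know that chitosans do this, but PNIPAm-graft-PEG-block-polylysine can remove about a quarter of the dye's DNA-free signal, enough to hide accessible DNA behind an apparently empty reading.

I will therefore pair every sample, S, with a DNA-free well, P, containing the same chitosan concentration, dye and buffer, incubated alongside it. Each plate will also carry dye alone, B, and free DNA with dye, D. I will check quenching as 1 − P/B and rank on 100 × (S − P)/(D − B).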